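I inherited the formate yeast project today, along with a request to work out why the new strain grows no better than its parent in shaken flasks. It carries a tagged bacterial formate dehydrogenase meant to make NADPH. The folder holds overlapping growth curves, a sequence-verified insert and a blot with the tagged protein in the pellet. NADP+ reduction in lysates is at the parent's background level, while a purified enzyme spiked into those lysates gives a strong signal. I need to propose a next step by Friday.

My first question is whether there could be a benefit that I am failing to see. That can happen when a working NADPH enzyme raises reactive oxygen species enough to offset its contribution, and aerated growth on formate is a plausible setting. But it requires a working enzyme. These lysates have no added activity, the spike shows that the assay works, and the protein is insoluble. I have an ordinary expression problem, and growing the strains with an antioxidant would not address it.

I will start by lowering the culture temperature and trying a weaker promoter to help folding. In parallel, I will move or remove the tag and order a homolog known to express in yeast. I will screen three independent clones of each design for soluble protein and NADP+-dependent activity, and repeat the growth comparison only with those that pass.

If an active version still gives no gain, I will check its oxidative stress directly, since reports from different labs conflict. For Friday, my proposal is to fix expression, because the NADPH hypothesis has not yet been tested.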